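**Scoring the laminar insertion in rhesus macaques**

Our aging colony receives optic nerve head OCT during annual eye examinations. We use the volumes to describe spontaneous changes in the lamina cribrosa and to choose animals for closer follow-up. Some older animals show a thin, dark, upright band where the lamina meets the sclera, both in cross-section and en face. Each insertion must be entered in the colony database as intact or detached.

Scleral collagen changes the polarization of light, and conventional OCT sees only the component matching its reference. An attached lamina can therefore look detached in both views.

1. Acquire a dense volume with polarization-diversity detection and balanced reference powers, so that both orthogonal components count equally. Check the specifications, since "swept-source" does not establish this capability.
2. Form |E1 + E2|² from the complex signals and locate the band. This reproduces the ordinary image and confirms that you have the right slice.
3. Inspect that slice as |E1|² + |E2|², which removes the polarization effect. This step decides the score: a band that disappears is artifact, while an unshadowed band that remains supports detachment.
4. Compare both reconstructions en face, because one slice may mislead.
5. If only conventional scans are available, enter "suspected detachment, birefringence artifact not excluded" with the scanner model. Tally central holes separately so that analyses can be repeated with marginal calls changed.

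The evidence is limited and comes from human eyes, so use your paired images to learn how often this affects macaques.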